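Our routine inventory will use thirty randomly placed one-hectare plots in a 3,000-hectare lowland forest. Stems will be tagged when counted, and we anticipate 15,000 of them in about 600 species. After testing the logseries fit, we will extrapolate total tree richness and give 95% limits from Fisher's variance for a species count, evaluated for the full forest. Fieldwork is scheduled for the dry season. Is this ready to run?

Double counting is the obvious fear with so many stems, but tagging takes care of it.

The weak point is that the stated precision would hardly depend on the effort. When an error bar for an extrapolation stays the same whether you inspect a sliver or nearly everything, it is omitting the uncertainty about whatever you didn't inspect.

Fisher's variance behaves this way, because at large sizes it settles at α ln 2. With the diversity parameter α near 125, you would announce about 1,174 ± 18 species, whether you had thirty plots or three hundred. From 1% of a region, the real standard error is roughly three to five times as large, and the supposed 95% limits miss more often than they hit. Passing the fit test doesn't help, since this happens when the model is correct. The fieldwork can proceed once the analysis is amended.

1. Fit α from the observed species s and stems n, using s = α ln(1 + n/α).
2. With a = 30 and A = 3,000 hectares, obtain ω = aα/n and S = α ln(1 + A/ω).
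3. Define U = S − s, x = a/(a + ω) and X = A/(A + ω), and compute Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).
4. Publish S ± 1.96√Var(S), here about ±70, stating that it assumes a forest-wide logseries and makes no allowance for clumping.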